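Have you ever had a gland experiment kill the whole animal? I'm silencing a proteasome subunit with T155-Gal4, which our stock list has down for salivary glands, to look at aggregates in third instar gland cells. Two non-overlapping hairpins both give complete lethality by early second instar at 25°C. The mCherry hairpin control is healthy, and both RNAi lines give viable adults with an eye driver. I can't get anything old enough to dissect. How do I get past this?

The likeliest cause is the driver. T155-Gal4 probably also expresses in essential tissues, since larvae can survive without glands on soft food. Two hairpins agreeing makes off-targets unlikely, and the eye is dispensable, so those survivors don't argue against this.

Switch to GawB-derived hsp70-Gal4 at 25°C, without heat shock. It's constitutively active in larval glands and appears silent elsewhere below 30°C. Feed fresh, moist yeast paste. Avoid AB1, C147 and 34B, which, like T155, kill larvae with UAS-hid.

Cross old and new drivers to UAS-GFP and examine whole larvae, from first instar, for expression outside the glands. fkh-Gal4 is another option, checked the same way.

If those also kill early or leave tiny glands, add tub-Gal80ts, rear at 18°C, and shift to 29°C (no higher with hsp70-Gal4) in late second or early third instar. Dissect after 24 and 48 hours, alongside shifted mCherry controls. This may rescue T155 too, though other tissues would still be affected.

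Sgs3-Gal4 is the gland-specific fallback, but it starts in mid third instar, leaving little time for depletion.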